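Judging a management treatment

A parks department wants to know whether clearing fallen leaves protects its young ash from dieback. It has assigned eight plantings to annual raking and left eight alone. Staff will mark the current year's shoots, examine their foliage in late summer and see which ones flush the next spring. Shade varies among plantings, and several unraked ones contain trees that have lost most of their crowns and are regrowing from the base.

A fair comparison needs the same kind of shoot in both treatments. Very vigorous ash shoots, typically collar sprouts on badly damaged trees, can suffer far less necrosis and death than branch shoots, although they carry more leaves and stand close to infected litter. Marking whatever is alive could therefore flatter the unraked plantings and hide a benefit.

When sprouts make up a share f, the observed death rate is (1 − f) × the ordinary rate + f × the sprout rate. If a third of marked shoots are sprouts that all survive, the estimate falls by a third.

Begin by marking the tip shoots of two accessible branches per tree, noting their origin and the crown's condition. Count all leaves, necrotic leaves and leaf scars in September. At the spring survival check, treat shoots girdled below the year's growth as missing, since that infection may have entered elsewhere. Keep the sample comparable by replacing lost shoots with ordinary branch shoots and lost trees with symptomatic ones.

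Next, give shoots with more than 20 leaves their own analysis, or omit and report them if they are few. This rule comes from limited observation and proves no lasting resistance. Test it by graphing both outcomes against leaf number and origin within each planting and year.

For the remaining shoots, fit two linked binomial models with logit links and random effects for tree and planting-by-year. Predict necrosis from treatment, crown status and tree cover, then mortality from these plus necrosis probability and defoliation. Remember that plantings are the replicates for raking. Repeat with the vigorous shoots included to see how far the answer moves. Zero deaths among n sprouts still allows mortality up to about 3/n at 95% confidence, and more if they share trees.

Damage scores say little about transmission. To assess spore production, overwinter fallen rachises, incubate them moist and score apothecia.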